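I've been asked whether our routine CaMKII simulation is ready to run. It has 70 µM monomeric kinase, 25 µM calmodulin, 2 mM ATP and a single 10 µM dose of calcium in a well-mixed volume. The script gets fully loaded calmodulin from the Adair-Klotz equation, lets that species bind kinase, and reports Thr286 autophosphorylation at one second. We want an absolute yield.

With so much kinase the obvious worry is running out of ATP, but phosphorylating every subunit would use under 4% of it.

I'm less comfortable with treating one step as already settled when its input is scarce and the clock is short. If a molecule needs several sites occupied together, a small supply can end up scattered among incomplete molecules, and fast sites can empty before slow ones fill. An equilibrium expression can then promise far more of the complete form than ever appears.

We have 100 µM of sites competing for 10 µM calcium, and calmodulin has a fast N-lobe and a slow C-lobe. Probably for those reasons, this shortcut gives roughly 100 times the autophosphorylation of a kinetic model under such conditions, sometimes more. Excluding partly loaded calmodulin from the kinase pushes the other way, but only three- to fourfold. These are differences between models, without experimental validation, yet I can't hand over a yield that hangs so heavily on a convenience.

So it isn't ready. I'll replace the equilibrium step with mass-action equations for zero, one or two ions on each lobe, giving nine free and nine kinase-bound states, with calcium conserved and each binding cycle thermodynamically consistent. Paired subunits will phosphorylate at about 1 per second with full calmodulin, and 10 to 20 times slower with one loaded lobe. Before reporting, I'll plot free calcium and every state, checking that the fully loaded species total no more than 2.5 µM.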